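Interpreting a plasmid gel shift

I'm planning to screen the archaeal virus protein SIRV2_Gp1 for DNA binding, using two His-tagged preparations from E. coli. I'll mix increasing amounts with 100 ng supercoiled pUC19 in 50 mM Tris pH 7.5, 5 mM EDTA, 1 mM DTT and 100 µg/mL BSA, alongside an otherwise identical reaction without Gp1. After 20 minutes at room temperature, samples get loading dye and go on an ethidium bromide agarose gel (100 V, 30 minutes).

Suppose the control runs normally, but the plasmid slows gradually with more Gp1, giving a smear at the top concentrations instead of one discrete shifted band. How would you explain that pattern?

Your control shares the plasmid, BSA and reaction buffer, but whatever accompanies Gp1 in its stock rises with the dose and won't cancel. Storage buffer is the obvious example, since salt and imidazole can distort migration. It would usually take a substantial salt load, roughly hundreds of millimolar in the sample, to cause marked smearing, and small ions soon separate from the plasmid during the run. Modest additions of an ordinary stock are unlikely to do this, and topping up every reaction to the same volume of storage buffer removes the difference.

The preparations could also carry E. coli proteins, and having two doesn't fully exclude this if they were purified alike. A trace nuclease is the contaminant that could act at very low abundance, but 5 mM EDTA suppresses the usual metal-dependent ones. Nicking would also move DNA into a discrete open-circular band, while degradation would smear it downwards. Neither fits progressive slowing. A contaminating DNA-binding protein would need to load many copies onto each plasmid, which is unlikely if both preparations are reasonably clean and shift the DNA at similar Gp1 concentrations.

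A single shifted band is mainly expected when a short probe forms one defined complex. Your plasmid offers about 2,700 base pairs of overlapping potential sites, and each small protein adds a little drag and offsets a little charge. Mobility therefore falls gradually as average occupancy rises. Differences in occupancy, dissociation during the run and possibly some bridging at the highest doses spread the complexes into a smear.

I would read your pattern as Gp1 binding DNA at many sites, most likely with little sequence specificity. It doesn't establish an affinity, a preference for supercoils or condensation. As a simple confirmation, treat a top-dose sample with SDS and proteinase K before loading, which should restore the control's supercoiled band.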